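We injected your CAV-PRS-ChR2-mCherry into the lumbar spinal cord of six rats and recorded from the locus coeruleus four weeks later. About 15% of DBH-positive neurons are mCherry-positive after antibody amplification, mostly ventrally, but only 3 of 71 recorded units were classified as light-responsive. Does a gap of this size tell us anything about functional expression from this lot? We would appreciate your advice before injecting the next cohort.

By itself, that gap says little about the lot. Uniform sampling would predict about 11 responsive units, but spinally projecting cells cluster ventrally, and units from the same track are not independent samples.

I would consider these explanations, in order:

- The recordings may have favoured the dorsal core. Reconstruct the tracks and count labelling around the recording sites. If it is near 5%, your yield is as expected, and you should aim deeper.
- Your criteria may exclude slower responders, since small photocurrents give late, jittery spikes. Inspect the rejected units' rasters, and next time include ten to twenty 1 s pulses, 15 to 20 s apart. Count consistent rate increases with matching waveforms as tagged even without tight locking, because LC cells appear to inhibit rather than excite their neighbours. Evidence on this is mixed, so check that mCherry is confined to DBH-positive cells and collision-test some slow responders from the cord.
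- Too little light may have reached the ventral cells, because blue light attenuates steeply. Keep the fibre within a few hundred micrometres of them, with roughly 10 to 20 mW at the tip.
- Expression may be too weak in some cells, since amplification detects levels that cannot drive spikes. Check native mCherry in unstained sections.

If the three responders were reliably excited, the lot can produce functional ChR2. I would keep it and inject two or three pilot rats from a fresh aliquot, targeting the ventral LC for recording. Should well-illuminated tracks through labelled cells still fail with long pulses, measure photocurrents in slices or compare another lot before committing the cohort.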